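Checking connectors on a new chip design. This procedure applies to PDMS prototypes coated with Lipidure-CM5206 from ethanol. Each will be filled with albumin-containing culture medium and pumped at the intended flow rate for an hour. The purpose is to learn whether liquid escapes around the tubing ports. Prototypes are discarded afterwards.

Coating from ethanol is the convenient routine, and its weakness is that the PDMS may still take up albumin as if it were uncoated. Where protein delivery or recovery matters, we use 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform. Here the only readout is escaping liquid, which a molecular layer of albumin on the channel walls will not change.

1. Take the prototype with its existing coating. Recoating would add a toxic solvent and could swell the very ports being tested.

2. Fit the tubing and connectors intended for real runs, because the seal depends on their dimensions.

3. Prime with medium and clear any bubbles, since trapped air delays the rise to working pressure.

4. Dry the outside and stand the chip on white tissue, so that spills from filling are not mistaken for leaks.

5. Pump for the full hour and inspect every port at intervals, because slow seepage takes time to show.

6. Discard the prototype. Rework any connection that becomes wet, and pass the design if all stay dry.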